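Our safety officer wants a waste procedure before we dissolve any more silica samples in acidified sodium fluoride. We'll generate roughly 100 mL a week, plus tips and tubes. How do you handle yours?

I'd collect it all as HF-containing hazardous waste for contractor disposal, since acidified fluoride forms HF and 100 mL a week hardly justifies treating it yourself.

Use a dedicated 1 L HDPE bottle in a plastic tray, never glass or metal. Label it with the fluoride concentration, pH and "contains hydrofluoric acid", keep other waste out, especially acids, and arrange collection monthly or by three-quarters full. Pour in the hood, wearing a lab coat, splash goggles and gloves rated for HF.

Empty tubes into the bottle along with their first rinse. Put tips, tubes, wipes and contaminated gloves in a lined, lidded plastic tub labelled as fluoride waste, and never autoclave it.

Keep an HF-compatible spill kit and in-date 2.5% calcium gluconate gel nearby, and don't work alone. For skin contact, remove contaminated clothing, rinse for five minutes, massage in the gel with a gloved hand and get emergency care even if it doesn't hurt, as dilute burns can be delayed. For eyes, rinse for at least 15 minutes while someone calls for help.

Ask your safety officer whether the contractor needs it neutralised. If so, slowly stir in calcium hydroxide to pH 8 to 9 in the hood, and still send the slurry for collection.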